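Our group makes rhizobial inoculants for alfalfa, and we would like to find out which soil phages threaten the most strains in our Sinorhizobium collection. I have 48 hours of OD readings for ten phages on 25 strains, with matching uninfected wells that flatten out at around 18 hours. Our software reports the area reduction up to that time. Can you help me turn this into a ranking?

Go back to the raw readings, because a phage that destroys cultures after the controls flatten will look harmless in that report. Start with a fixed 0–24 hour window and divide each infected area by its matching control area. Rank phages by how many strains fall below 0.8, assuming your controls vary less than that. Record separately when each cumulative ratio first gets there. Late lysis may not occur in your phages, but these hosts are slow. If infected wells are still losing ground at 24 hours, try the full 48 for every pair.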